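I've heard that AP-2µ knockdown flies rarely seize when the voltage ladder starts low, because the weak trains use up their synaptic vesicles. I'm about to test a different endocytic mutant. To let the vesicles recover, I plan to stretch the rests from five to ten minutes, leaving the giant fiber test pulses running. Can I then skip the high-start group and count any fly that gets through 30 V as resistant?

Doubling the rests also doubles the time mounted and the monitoring pulses delivered during the climb to 20 V. Either could matter, so your change might widen the gap you hope to close. Vesicle depletion is only one possible explanation, and rundown of the preparation is another. What is known is that few AP-2µ knockdown flies seize on 5–30 V and most do on 20–30 V, with the whole schedule the likely reason.

Keep the high-start group. In shared sessions, allocate your mutant and its matched control at random to each ladder, using 5 V increments five minutes apart. Compare how many seize by 30 V as a fraction of those tested. If you prefer ten-minute rests, make the same comparison with those rests.

Should the high start give more seizures and you need the reason, add flies that wait with monitoring on before beginning at 20 V. Match the wait to the omitted steps, which means 15 minutes with five-minute rests. Ready seizures implicate the weak trains, while few seizures mean that time mounted or monitoring suffices.

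Wherever the high start gives more seizures, report dependence on the schedule and do not count low-start non-responders as resistant.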